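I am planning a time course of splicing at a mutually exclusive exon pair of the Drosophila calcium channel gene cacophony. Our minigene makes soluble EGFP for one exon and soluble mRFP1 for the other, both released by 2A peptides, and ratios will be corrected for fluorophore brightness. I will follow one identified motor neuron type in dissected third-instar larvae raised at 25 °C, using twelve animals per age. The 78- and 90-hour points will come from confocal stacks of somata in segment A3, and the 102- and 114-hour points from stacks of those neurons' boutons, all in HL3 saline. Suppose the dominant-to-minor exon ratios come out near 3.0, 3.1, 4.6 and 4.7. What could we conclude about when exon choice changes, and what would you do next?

Those numbers would tempt us to place a splicing switch between 90 and 102 hours, since the ratio rises by 4.6/3.1, or about 1.5-fold. But that is also when we move from somata to boutons. A neuron with constant splicing that always read 3 in its soma and 4.6 in its terminals would give us the same two plateaus.

Could the compartments really differ that much? Both proteins are soluble, similar in size and released by 2A, so channel trafficking shouldn't sort them. That helps, but it doesn't guarantee equal ratios. Protein in boutons is probably older on average, so differences in maturation and turnover could matter. mRFP1 also tolerates acid better than EGFP and may remain visible in somatic lysosomes. And we image somata through ganglion tissue but boutons on muscle, with different attenuation and background.

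Our brightness correction applies the same factor everywhere, so it cannot remove these effects. Twelve animals per age only make any bias more precise. Using one neuron type, temperature and saline does deal with the other obvious differences between groups.

Can we at least trust the flat stretches? They are fair comparisons, but long-lived fluorophores report accumulated synthesis. A real change in splicing could appear late and blunted, and one near the end might not appear at all. A sharp step followed by a plateau is, if anything, easier to get by changing imaging site than by gradually replacing a stable protein pool.

So we could conclude only that the reporter ratio changes little from 78 to 90 hours in somata and from 102 to 114 hours in boutons. We couldn't say when exon choice changes, or whether it does.

Next, we should image both A3 somata and their boutons in the same larvae at all four ages, with settings fixed for each compartment. A developmental change should appear within a compartment, whereas an offset will already be there at 78 hours. I expect an offset to explain much of the step, though I am only moderately confident. If a rise survives, we should date it by isoform-specific RT-PCR on those sorted neurons.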